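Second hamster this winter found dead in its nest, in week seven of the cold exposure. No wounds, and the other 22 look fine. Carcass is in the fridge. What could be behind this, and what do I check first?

My best bet is a failed arousal from depleted reserves or dehydration, followed by a cold spot in the chamber, then underlying disease. First confirm death, since deep torpor can mimic it: take the animal out and watch for breathing and a heartbeat as it warms.

Ask your vet for a necropsy today, and do not freeze it. Weight loss and little fat suggest exhausted reserves, while good condition points towards cold or disease, particularly heart, kidney or gut. Test both animals' bottles, check their hoards, and compare cage positions and temperature logs. If these are Syrians rationed to induce hibernation, review the ration and check they had three weeks of cold first, which brown fat probably needs to support rewarming.

Put food beside the survivors' nests, fix any faulty bottles, and move cages out of cold airflow. Weigh animals during natural arousals and rewarm any nearing your weight-loss endpoint. Report both deaths, and request histology if the necropsy is inconclusive.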